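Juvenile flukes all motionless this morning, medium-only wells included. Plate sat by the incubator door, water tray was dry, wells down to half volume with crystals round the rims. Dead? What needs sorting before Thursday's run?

They are almost certainly dead, and evaporation is the likely cause. Losing half the volume roughly doubles the salt concentration, which explains why the medium-only wells went too. To confirm, move a few into fresh, warm medium and look again after an hour or two. Dark, granular flukes that stay still are dead, and propidium iodide will settle any doubt. Even if some recover, discard the plate's data, because the drug concentrations changed as well.

Before Thursday, clean the tray, refill it with sterile water and give someone the job of checking it. Make sure the door seals properly, and verify temperature and CO2, ideally with independent meters. A dry chamber can skew some CO2 sensors, so let it humidify overnight first. Check any stock flukes kept in there too, and arrange a fresh excystment if they suffered.

For the run, use fresh medium, fill the outer wells with sterile water or PBS, and use only the inner ones. Put the plate towards the back, in a loosely lidded box with damp sterile tissue.

Try that setup overnight beforehand with medium and a few spare flukes, weighing the plate before and after. If it loses only a percent or two of its liquid and the flukes are active, go ahead. If it still dries out, borrow another incubator. If the volume holds but they die, replace the medium and serum and try a new batch of flukes.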